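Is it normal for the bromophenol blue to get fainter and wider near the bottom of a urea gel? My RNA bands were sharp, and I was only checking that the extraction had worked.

Yes, that's normal. Bromophenol blue is a small molecule, so it diffuses much faster than RNA and spreads out as it runs, especially in a warm gel. The same amount of dye over a wider area looks fainter. Your sharp RNA bands are what matter, and they show that the gel ran properly.

For an extraction check on total RNA, you're looking for a strong tRNA cluster at roughly 70 to 90 nucleotides, a distinct 5S band near 120 and, in eukaryotes, 5.8S near 160, with little smearing underneath. The large rRNAs stay near the top of a typical polyacrylamide gel, so signal there is expected too.

If that's what you see, there's no need to repeat anything. Measure the concentration, freeze the RNA in aliquots at minus eighty and carry on. If you'd like an easier dye to follow on longer runs, include xylene cyanol, which moves more slowly and usually stays visible.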